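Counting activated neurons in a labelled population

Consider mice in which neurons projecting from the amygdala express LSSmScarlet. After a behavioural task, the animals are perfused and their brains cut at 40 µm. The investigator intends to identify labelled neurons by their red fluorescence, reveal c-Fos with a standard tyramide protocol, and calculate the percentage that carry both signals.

The standard protocol must change, because its opening peroxidase block can erase the reporter. Even 0.3% H₂O₂ can quench LSSmScarlet completely in 15 minutes at room temperature.

Use a far-red fluorophore-conjugated secondary where possible. Give three 5-minute PBS washes, block for an hour in 5% normal serum with 0.3% Triton X-100, and proceed to the antibodies.

If c-Fos needs amplification, pilot tyramide without the peroxide block, judging endogenous activity on a section that receives tyramide but no HRP conjugate. Keep development short, since the buffer contains roughly 0.0015–0.003% peroxide and no safe dose is established. Should blocking prove essential, image the neurons beforehand and register the images, or detect LSSmScarlet with a validated antibody from a different host species than the c-Fos primary.

Validate the chosen procedure by imaging the same neurons before and after it at fixed settings, alongside a buffer-only section. Divide final by initial background-subtracted intensity to obtain retention, and confirm that dim neurons remain countable.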